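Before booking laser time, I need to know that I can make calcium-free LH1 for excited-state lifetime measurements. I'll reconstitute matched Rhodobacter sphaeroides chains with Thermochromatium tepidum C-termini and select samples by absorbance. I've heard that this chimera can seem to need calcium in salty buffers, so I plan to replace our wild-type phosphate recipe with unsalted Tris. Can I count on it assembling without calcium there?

Yes, though weakly. Near 0.02 M ionic strength, this chimera forms LH1 without calcium, at roughly a third of the yield with it. Around 0.06 M that assembly can become undetectable, even in a buffer that suits wild type.

Plain 50 mM Tris, pH 8.5, gives about 0.014 M, and any chelator adds to that. Dropping phosphate also avoids precipitating calcium in a comparison sample. Make the switch, budget for a low yield, and book the laser once a pilot batch gives enough absorbance for your instrument.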